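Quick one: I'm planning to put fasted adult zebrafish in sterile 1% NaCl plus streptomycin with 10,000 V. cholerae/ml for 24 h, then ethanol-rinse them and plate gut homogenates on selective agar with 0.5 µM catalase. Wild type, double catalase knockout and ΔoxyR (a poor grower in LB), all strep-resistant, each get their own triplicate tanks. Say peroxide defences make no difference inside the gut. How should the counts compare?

With immersion, the fish swallow bacteria from the water, so gut counts reflect the live dose, growth in the gut and recovery on the plate. The ethanol rinse kills surface bacteria, and streptomycin suppresses much of the resident flora without favouring any of your strains. The catalase matters because ΔoxyR's poor growth in LB largely reflects peroxide that forms in rich media, which could otherwise reduce its plating efficiency too.

Could the mutants also die off in the tank, giving their fish a smaller dose? That would need appreciable peroxide stress in the water. Saline lacks the sugars and flavins that generate peroxide in broth, the fish add comparatively little organic matter, and 1% NaCl suits V. cholerae well. The LB defect is therefore unlikely to carry over, and exposure should be similar.

I'd expect roughly equal CFU per gut for wild type, the double catalase knockout and ΔoxyR. Individual fish can easily differ tenfold or more, so compare log counts with the tank as your replicate.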